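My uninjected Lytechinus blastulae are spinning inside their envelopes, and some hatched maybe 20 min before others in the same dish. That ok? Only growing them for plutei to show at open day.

Yes, that's completely normal. The spinning means their cilia are working, and a 20 minute spread in hatching is ordinary among siblings in one dish.

Once most have hatched, pour or pipette the swimmers into clean filtered seawater, leaving the debris and unfertilized eggs behind. Keep them sparse, around 10 to 20 per mL, in a loosely covered container. About 22 to 24°C suits L. variegatus, which gives plutei in one to two days, while L. pictus prefers 15 to 18°C and takes about three.

If the open day falls within a couple of days of their reaching pluteus, you needn't feed them. For longer, thin them to one or two per mL, give them a little Rhodomonas or Dunaliella, and change most of the water every two days, drawing it off through fine mesh. Splitting them between two containers is cheap insurance.

For the display, use a depression slide or a coverslip on clay feet so they aren't squashed, and swap in fresh larvae as the slide warms. If you have two pieces of polarizing film, cross them above and below the slide, and the skeletons will shine against a dark background.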